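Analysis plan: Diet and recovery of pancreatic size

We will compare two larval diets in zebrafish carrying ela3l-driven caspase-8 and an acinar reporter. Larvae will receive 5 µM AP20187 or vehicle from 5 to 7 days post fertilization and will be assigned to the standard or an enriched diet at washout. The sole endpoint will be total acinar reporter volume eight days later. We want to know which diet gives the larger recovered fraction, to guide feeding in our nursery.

We will divide each ablated larva's volume on day 15 by the mean of age-matched vehicle controls on the same diet, then compare diets. Treating on days 5–7 leaves about a twentieth of the tissue, so studies of where regrowth originates need days 7–9. Our endpoint is bulk volume eight days after washout, by which time either schedule ordinarily yields about a quarter of normal. We will therefore keep the day 5 start and choose the enriched diet if it gives a clearly larger recovered fraction.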